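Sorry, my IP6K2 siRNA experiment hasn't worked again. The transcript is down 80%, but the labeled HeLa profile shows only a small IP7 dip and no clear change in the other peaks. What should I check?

Your knockdown may well have worked. HeLa cells also express IP6K1, which can supply much of their IP7, so a small dip with the other peaks unchanged is a reasonable result. I'd check these in order:

1. IP6K1 is probably maintaining the pool. Compare control, IP6K1, IP6K2 and combined siRNAs, starting at 10 to 20 nM each with total siRNA held constant. A larger fall with both than with IP6K1 alone reveals IP6K2's contribution, making this the most useful next experiment.

2. Enough IP6K2 protein may remain. Labeling takes days, so measure knockdown on harvest day in a parallel unlabeled dish, by western blot if you have a validated antibody. Harvest about 72 hours after transfection, and transfect again if expression is recovering.

3. Noise may be hiding part of the drop. Subtract background, express IP7 relative to IP6 and compare three independent experiments. If the peak is weak, count those vials for ten minutes or label more cells. Keep acid extracts cold and neutralize promptly to limit IP7 hydrolysis.

If the double knockdown also does little, try 10 µM TNP, an IP6K inhibitor, for two hours to check that you can detect a fall. If you can, CRISPR knockout is the cleaner next step because it removes residual enzyme.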